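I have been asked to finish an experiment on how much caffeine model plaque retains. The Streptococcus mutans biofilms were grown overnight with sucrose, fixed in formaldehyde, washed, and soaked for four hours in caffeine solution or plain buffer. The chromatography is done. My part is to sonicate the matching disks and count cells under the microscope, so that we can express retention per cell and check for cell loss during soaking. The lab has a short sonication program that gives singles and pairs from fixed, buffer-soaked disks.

Counts from two sets of biofilms are comparable only if both sets come apart equally well. With living S. mutans, I would worry about that, because a few hours in caffeine can make an established biofilm resist sonication. The stressed cells induce the surface lectin GbpC, which seems to fasten them to the surrounding glucan. I would then have to set the sonication time using the toughest treated disks.

These disks, however, were fixed before they met any caffeine. Fixed cells cannot mount a stress response or make new lectin. Whatever fixation itself did to cohesion applies to both groups, and the existing program was established on fixed material, so I can use it as it stands.

I will sonicate each disk in the same volume of buffer, load a counting chamber, and score each pair as two cells. Multiplying the concentration by any dilution factor and by the suspension volume gives cells per disk. I will compare those totals between soaks, then divide retained caffeine by the matching total.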